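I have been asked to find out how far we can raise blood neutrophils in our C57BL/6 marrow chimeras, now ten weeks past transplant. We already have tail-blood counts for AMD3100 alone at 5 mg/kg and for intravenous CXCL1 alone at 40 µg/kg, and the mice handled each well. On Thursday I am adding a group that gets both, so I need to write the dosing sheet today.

One syringe is tempting, but these doses given simultaneously can rapidly kill mice, even wild types. I will give AMD3100, wait 20 minutes, and then inject CXCL1, a schedule that has been tolerated. The evidence is thin and results differ between labs, so I will try a few animals first, watch them continuously, and stop at any distress under agreed humane endpoints. I expect a roughly additive rise to about 10 to 14 times baseline, at most about twice what either agent gives alone.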